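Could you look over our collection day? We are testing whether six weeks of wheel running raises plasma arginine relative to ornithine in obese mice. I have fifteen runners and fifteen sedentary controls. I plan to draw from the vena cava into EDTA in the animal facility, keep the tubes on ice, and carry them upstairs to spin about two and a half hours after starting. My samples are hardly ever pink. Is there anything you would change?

Yes, bring the centrifuge downstairs and separate each sample immediately. Your early tubes would otherwise sit long enough that arginine could read below 20 µM and ornithine above 150 µM, which can happen after about two hours on ice. The probable reason is arginase turning one into the other, and pale plasma does not exclude it. Any effect of running could be buried.

Ask a colleague to spin while you draw, or leave gaps between mice. Quick-freeze each plasma in the facility, note the minutes since its draw, and transfer it to −80°C. Tell the analyst to remove protein promptly after thawing, since the enzyme is also present in plasma.

This warning comes from limited observations, and not every tube need be affected. If you must go upstairs, first divide blood from several runners and controls between immediate separation and the longest wait. Proceed only if the discrepancy is minor compared with the exercise effect you hope to detect.

When results arrive, query any mouse with scant arginine, abundant ornithine and an ordinary total of the two.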